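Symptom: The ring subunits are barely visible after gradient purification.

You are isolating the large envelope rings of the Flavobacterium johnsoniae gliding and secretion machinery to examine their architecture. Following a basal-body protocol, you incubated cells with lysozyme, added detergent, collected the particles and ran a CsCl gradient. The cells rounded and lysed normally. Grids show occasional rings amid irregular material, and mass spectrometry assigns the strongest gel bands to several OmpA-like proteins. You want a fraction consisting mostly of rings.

The likely cause is incomplete wall digestion, which rounding and lysis do not rule out. Peptidoglycan is poorly accessible in intact cells, and surviving fragments can tie OmpA-like proteins into particles that pellet and band with the rings. Another gradient is unlikely to help. Instead, digest the wall after exposing and concentrating it.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% dodecyl maltoside (DDM), with nuclease and protease inhibitors.
2. Clarify at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate at 37 °C for 15 minutes. This is the decisive change.
5. Repeat the high-speed spin, leaving the released proteins in the supernatant.
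6. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and spin at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend it to remove CsCl.

Find the rings by SDS-PAGE and negative staining. Identify the major bands by mass spectrometry, since contaminants can match subunits in size. If wall-binding proteins persist, revisit the digestion. Where possible, confirm that a subunit deletion mutant lacks the rings, and compare detergents before interpreting their architecture.

Support for this remedy is qualitative, and the peptidoglycan explanation is inferred. You can check the benefit by processing half of one harvest in each order.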